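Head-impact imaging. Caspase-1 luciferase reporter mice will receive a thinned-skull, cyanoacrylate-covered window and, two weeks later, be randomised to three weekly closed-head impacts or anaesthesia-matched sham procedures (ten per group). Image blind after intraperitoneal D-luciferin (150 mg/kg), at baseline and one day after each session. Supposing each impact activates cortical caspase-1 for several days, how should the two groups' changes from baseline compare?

I start with what the camera counts, which is light from activated reporter that has access to luciferin, oxygen and ATP, attenuated by the tissue and window above it. Could the window itself generate the signal? Thinning and glue can inflame the underlying tissue, but two weeks should allow much of that to settle. Both groups have the same surgery before randomisation, and each mouse has its own baseline, so residual inflammation or gradual clouding should affect both similarly. To hide the injury response, the window would have to drive the reporter near its ceiling or block most of the light, which seems unlikely with a healed, clear preparation.

Next I ask what I would see if impacts activated no caspase-1. Luciferin enters the brain poorly, so a leakier blood-brain barrier could brighten background reporter activity in the impacted mice alone. Shams would not control for that, and it could contribute appreciably at one day. However, given the assumed activation, it pushes in the same direction, affecting the size of the difference more than its sign. Bleeding under the window could instead absorb light, but cancelling the response would probably take a substantial bleed, which should be visible.

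I therefore expect the impacted mice to show a larger increase from baseline than shams after each of the three sessions, since imaging at one day falls within an activation lasting several days. Shams should stay near baseline or drift modestly. The response need not climb from week to week, because activation may subside between impacts. I would treat the photon increase as a relative measure, and confirm it with cleaved caspase-1 in cortical tissue before translating it into a fold change in enzyme activity.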